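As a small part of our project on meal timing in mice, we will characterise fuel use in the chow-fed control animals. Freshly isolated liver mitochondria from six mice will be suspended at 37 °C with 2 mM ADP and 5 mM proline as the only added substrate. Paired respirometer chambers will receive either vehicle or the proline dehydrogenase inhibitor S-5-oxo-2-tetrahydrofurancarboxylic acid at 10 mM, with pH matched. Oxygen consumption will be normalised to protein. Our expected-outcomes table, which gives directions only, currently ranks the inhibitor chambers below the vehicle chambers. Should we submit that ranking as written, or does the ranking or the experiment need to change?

For your two chambers to come out equal, either proline would have to support almost no respiration or the inhibitor would have to miss its target. The first possibility deserves most attention, because you add no malate and fresh mitochondria carry some fuel of their own. If proline needed a working citric acid cycle to consume oxygen, both traces might show only that background.

However, proline dehydrogenase passes electrons through its flavin directly to ubiquinone, so the first oxidation needs no partner substrate. Converting its product onward to glutamate supplies NADH as well. Liver is among the tissues richest in this pathway, and 5 mM proline with ample ADP should support a measurable rate, although a smaller one than succinate would. Endogenous fuels contribute to both chambers, reducing the percentage difference without changing its direction.

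The inhibitor competes with proline, so some activity may survive. Still, it is a small proline analogue supplied at twice the substrate concentration, with no plasma membrane to cross, and your table needs only partial inhibition to be right. Nor is there a substantial bypass, since the related hydroxyproline dehydrogenase handles proline poorly.

Reversing the order would require the compound to stimulate oxygen uptake, perhaps by uncoupling as a weak acid. Such a polar carboxylate is a poor proton carrier, and ADP has already relieved much of the restraint that uncoupling would remove. You have dealt with acidification by matching pH. Any nonspecific inhibition at 10 mM would push in the predicted direction, while pairing chambers from each preparation largely cancels differences in mitochondrial quality and protein estimation among the six mice.

Submit the ranking as written, with inhibitor below vehicle, and keep the experiment as designed. I am confident of that direction.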